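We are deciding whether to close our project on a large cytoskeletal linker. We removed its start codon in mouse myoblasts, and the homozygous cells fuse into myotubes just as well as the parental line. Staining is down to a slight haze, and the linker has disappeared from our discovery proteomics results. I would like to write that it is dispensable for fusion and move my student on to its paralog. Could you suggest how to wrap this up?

Hold that decision until you know whether the haze is linker. Your conclusion requires cells without the protein, and losing the start codon can leave some, probably made from a later in-frame ATG. Plan for up to about a tenth of normal, which might be enough for fusion. Evidence for that amount is limited to one protein, so yours could leave more or none.

A distant ATG behind many out-of-frame ones offers no assurance. Nor does the proteomics, which can miss a scarce protein entirely. Forcing a ratio from unidentified peaks gives only a rough upper bound.

I would proceed as follows, starting step 4 immediately because the answer depends on it.

1. Measure linker mRNA by qRT-PCR. If it is normal or elevated, continued translation is plausible.
2. Find the next in-frame ATG and list the domains and epitopes its product would keep. Subtract 0.11 kDa per skipped codon, remembering that a small loss will hardly shift a large protein's band.
3. Try additional antibodies, and see whether the haze lies where the linker belongs.
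4. Delete the whole gene in fresh parental cells. Confirm that the transcript has vanished and the locus has no unintended rearrangement.
5. Stain parental, start-codon mutant and deleted cells side by side. Include overexposures at the stage when expression normally peaks. Signal in the mutant that the deletion lacks indicates remaining linker.
6. Take their mean unsaturated intensities, W, M and N respectively, and compute (M − N)/(W − N). If replicates cannot separate M from N, treat the haze as background.

Then repeat the fusion assay with the deletion. Normal fusion would support dispensability under your conditions, while a defect would suggest that residual linker had been sufficient.

If you must write now, subtract only no-primary background, report possible residual protein, and say that fusion tolerates strongly reduced expression.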